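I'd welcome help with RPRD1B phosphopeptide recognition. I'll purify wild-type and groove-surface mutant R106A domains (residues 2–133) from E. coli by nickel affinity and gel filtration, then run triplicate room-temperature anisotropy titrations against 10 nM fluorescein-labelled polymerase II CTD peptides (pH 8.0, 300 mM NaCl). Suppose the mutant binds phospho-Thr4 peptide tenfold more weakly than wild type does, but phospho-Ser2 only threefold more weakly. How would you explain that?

Anisotropy reports how quickly the fluorescein tumbles, so it rises as peptide binds the larger domain. With 10 nM probe, well below the micromolar affinities typical of these interactions, the titration midpoint approximates the dissociation constant. At room temperature, a tenfold weakening corresponds to about 1.4 kcal/mol and a threefold weakening to about 0.65 kcal/mol.

One concern is that R106A destabilises the domain. However, a smaller folded fraction would weaken apparent binding to both peptides by the same factor. Even if two thirds of the mutant were inactive, explaining the entire phospho-Ser2 shift, a further threefold loss specific to phospho-Thr4 would remain. That much unfolding is also unlikely for a surface substitution in protein that behaves normally on gel filtration.

The dye could also contact the protein, or concentrated protein could raise anisotropy through viscosity or scatter. Each peptide is compared with itself across the two proteins, so these effects should be largely shared. They would matter chiefly if the weakest curves failed to approach a plateau, and 300 mM salt limits nonspecific electrostatic binding.

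The likeliest explanation is that Arg106 contributes to binding both peptides, but contributes roughly 0.7 kcal/mol more with phospho-Thr4. Its guanidinium group probably forms a better-placed salt bridge or hydrogen bonds with that phosphate, whereas the phospho-Ser2 contact is weaker or more readily compensated by water and neighbouring residues. Other groove contacts sustain the remaining binding. The ratios alone do not prove direct phosphate contact or show which peptide wild type prefers. Titrating the matching unphosphorylated peptide would test the contact, since R106A should have little effect there if its role is phosphate recognition.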